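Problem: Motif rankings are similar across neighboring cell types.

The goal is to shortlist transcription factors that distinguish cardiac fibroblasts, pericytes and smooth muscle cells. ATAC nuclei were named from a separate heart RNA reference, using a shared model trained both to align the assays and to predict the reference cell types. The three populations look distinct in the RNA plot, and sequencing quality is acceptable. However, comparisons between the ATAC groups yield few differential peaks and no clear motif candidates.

Retrain with the label-prediction loss switched off, and relabel the nuclei before changing any motif settings. Use an unsupervised integrator such as GLUE or bindSC on unbinarized counts, classify each nucleus from its 30 nearest reference cells, and repeat the peak and motif comparisons.

Mislabeled nuclei blend groups and dilute their differences. A distinct RNA plot does not exclude this, because an RNA classifier rarely improves transfer to ATAC and tends to impair GLUE even for shared types. A few methods do benefit, so confirm the diagnosis.

For confirmation, annotate some ATAC nuclei independently and compare average per-type recall with the loss on and off, matching seeds and readout. Restore the loss only if it wins by more than rerun variation on donors not used to choose its weight.

If recall stays low, use those annotations to look for unmatched types or unequal proportions. Also correlate each type's expression with its ATAC gene activity over 2,000 variable genes. Types with weak agreement tend to transfer poorly.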